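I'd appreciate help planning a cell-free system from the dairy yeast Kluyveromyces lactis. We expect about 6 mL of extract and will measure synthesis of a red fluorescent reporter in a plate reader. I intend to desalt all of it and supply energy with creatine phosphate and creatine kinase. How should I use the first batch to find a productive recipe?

Keep 3 mL off the column. Crude Pichia lysate makes roughly double the green fluorescent protein on fructose-1,6-bisphosphate that it makes on creatine phosphate, although creatine phosphate leads in filtered lysate. Your yeast may differ, but desalting everything could hide its best option.

Desalt the other 3 mL and bring both portions to the same concentration. On a single plate, test each with fructose-1,6-bisphosphate and with creatine phosphate plus kinase. Use your red reporter, triplicate wells, a few magnesium levels and no-template controls. Build your recipe on the combination with the highest background-corrected yield.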